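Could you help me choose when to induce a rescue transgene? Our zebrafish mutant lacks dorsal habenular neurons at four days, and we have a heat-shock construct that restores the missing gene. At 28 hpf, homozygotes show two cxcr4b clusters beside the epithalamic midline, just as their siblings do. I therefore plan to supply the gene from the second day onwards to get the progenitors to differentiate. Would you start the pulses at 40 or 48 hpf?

Both could be too late, because you have not yet shown that progenitors form. Those clusters are mainly pineal projection neurons, which can survive complete habenular loss. Habenular expression at 28 hpf is normally absent or confined to a few left-sided cells.

First stain uninduced embryos for cxcr4b at about 36 hpf. Outline the pineal and score the tissue flanking it, requiring essentially all stage-matched siblings to be positive. Confirm with habenular brn3a at 48 hpf. If both are missing, test earlier pulses. If only brn3a is reduced, your later window is reasonable to try.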